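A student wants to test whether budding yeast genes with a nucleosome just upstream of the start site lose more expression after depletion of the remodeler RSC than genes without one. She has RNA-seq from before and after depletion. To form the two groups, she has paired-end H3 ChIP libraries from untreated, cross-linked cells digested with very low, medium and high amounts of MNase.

Before grouping genes, extract the lightest digest's fragments under 140 bp and normalize them to their own total as counts per million (CPM).

**Why does the expression comparison depend on this?**
Fragile nucleosomes are already cut short in that digest. A nucleosome-sized profile excludes them, and intact particles swamp them in an all-size profile. Occupied promoters would enter the empty group and could blur a real difference.

**How should she assign promoters?**
She calls short-fragment peaks with at least five fragments. She keeps those that overlap no ordinary nucleosome or have at least four times the separately normalized 140–200 bp signal in that digest. Next, she checks that short-fragment CPM falls steeply with MNase dose, using GC-corrected log–log slopes. Looking within 200 bp upstream of each start site, she then compares expression changes among fragile, ordinary and undetected groups.

**Does an undetected particle mean an empty promoter?**
No, because calls depend strongly on depth. Light-digest short fragments × 170 bp / mappable genome size should exceed 1.3, and even then absence remains unproven.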